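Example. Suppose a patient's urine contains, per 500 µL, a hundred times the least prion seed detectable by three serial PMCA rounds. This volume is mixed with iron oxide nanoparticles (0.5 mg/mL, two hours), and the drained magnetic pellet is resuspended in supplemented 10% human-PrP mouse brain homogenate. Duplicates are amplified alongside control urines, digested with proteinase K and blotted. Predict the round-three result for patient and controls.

The pellet goes straight into the reaction, so the amplification contains roughly 0.25 mg of iron oxide and a trace of urine. Could either inhibit conversion enough to hide the seed? Draining removes nearly all the urea, salts and other soluble compounds, and the homogenate dilutes what remains. Prions bound to iron oxide can still seed conversion, and each transfer into fresh substrate dilutes the particles and residue further, typically about tenfold, while newly formed seed multiplies. To give a negative result, capture losses and inhibition together would have to cut effective seeding about a hundredfold. A modest slowing of round one is plausible, but nothing here suggests a loss that large.

Both patient duplicates should therefore be positive at round three, showing proteinase K-resistant PrP as the characteristic di-, mono- and unglycosylated bands between roughly 19 and 30 kDa. The control urines supply no seed, so their substrate PrP will remain protease-sensitive and be digested, leaving those lanes without resistant bands.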